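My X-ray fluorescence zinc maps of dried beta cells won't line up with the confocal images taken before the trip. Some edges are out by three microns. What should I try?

My best bet is that the cells shrank during drying, assuming the confocal images were taken wet. That can move an edge by three microns, and shifting or rotating the image won't correct it.

First check that you're comparing the same boundary. Zinc in beta cells is concentrated in insulin granules, so it can stop well short of the membrane. Register using sulfur or Compton scatter for the outline and phosphorus for the nucleus, then apply that transform to zinc. Use a projection of the whole confocal stack, since the X-rays sample the full thickness, and check for a mirror flip.

Next, match ten or so nuclear centres in Fiji's BigWarp, allowing only translation, rotation and uniform scaling. The remaining errors tell you the cause. If the centres agree but the edges sit inward, it's shrinkage, so register each cell or cluster separately. If errors grow across the field or along one axis, suspect pixel calibration or sample tilt and use an affine transform. Steady drift produces shear, which that also corrects. Comb-like edges suggest an offset between alternate scan rows, which you should remove first.

For uneven shrinkage, try a thin-plate spline, keeping a few landmarks out of the fit to measure its accuracy. Don't use zinc spots as landmarks if zinc colocalisation is what you're testing, because you'd build in the answer.

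If you still have the samples, take brightfield images of them dry. Comparing these with the confocal shows the drying distortion directly and gives you a useful intermediate for registration. Should errors remain above a micron or so, report zinc per cell or broad region. Individual granules are only about 300 nm across, so matching them is unrealistic here.

Next time, fix before confocal imaging, add fiducials visible in both methods, and photograph the cells after drying. Plunge freezing and freeze-drying usually preserve shape better than air drying.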